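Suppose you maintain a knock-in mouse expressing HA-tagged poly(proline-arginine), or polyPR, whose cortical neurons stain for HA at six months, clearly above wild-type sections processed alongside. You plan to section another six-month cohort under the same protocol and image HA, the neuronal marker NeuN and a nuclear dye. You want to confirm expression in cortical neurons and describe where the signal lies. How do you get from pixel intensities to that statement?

Start with what contributes to a pixel. Its intensity combines camera offset, tissue autofluorescence, nonspecific antibody binding and antibody bound to the tagged protein. Wild-type tissue, handled identically, supplies the first three. Subtracting gives an estimate of the fourth:

Specific signal = knock-in intensity − matched wild-type intensity.

That last contribution requires both that the protein be present and that the stain reveal it. A value near zero is therefore ambiguous. This matters in one heterozygous C9orf72 line with 400 polyPR repeats, where HA and PR antibodies show nothing at six months although the line expresses the protein. The cause remains open, and blank sections in such mice call for an immunoassay on denatured lysate.

Your line, however, already stains specifically above matched negative tissue at the age you will examine. Both requirements are met in the labeled cells, so ordinary staining is sufficient to confirm expression there.

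1. Fix, section and stain knock-in and wild-type brains together using your established protocol.
2. Acquire matching cortical regions at identical settings, avoiding saturation.
3. Outline neurons from NeuN and nuclei from the dye, without consulting the HA channel.
4. Measure mean HA intensity in each nucleus and its surrounding cytoplasm.
5. Subtract the wild-type mean for the corresponding compartment, and use the spread of wild-type values to set a positivity threshold before scoring carriers.
6. Summarize by mouse, since cells from one animal are not independent replicates.

The same reasoning limits the wording. Signal above background supports presence, while an unstained cell or compartment may still contain polyPR. Describe your percentages as the share of neurons with detectable staining. Proceed with immunofluorescence as planned, and report expression in the labeled neurons together with the compartments in which you see it.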